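When a fraction of normal activity is enough to pass a test, a badly weakened system can score as well as a healthy one.

Prostate cancer cells on an androgen receptor blocker gather RNA and protein into granules when stressed. Knocking down the receptor delays this, but the delay shows only under mild stress. The customary harsh dose hides it, probably by overriding the receptor's contribution.

In Yersinia bacteria, a reporter gene dims when protein secretion is blocked. A compound that halves secretion can leave it fully bright, probably because the feedback needs a much stronger block. The mechanisms differ, but each test lumps partial function together with full function.

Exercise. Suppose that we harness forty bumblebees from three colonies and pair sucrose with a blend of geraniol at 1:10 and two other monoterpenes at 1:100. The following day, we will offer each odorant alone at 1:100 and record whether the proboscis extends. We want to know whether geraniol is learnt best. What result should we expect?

Solution. This is a pass-or-fail test with a generous cue, so modest and excellent performers may both pass. The odour resembles the harsh stress, and extension resembles the reporter that ignores a partial loss. Honeybees trained this way respond about equally to all components, probably because of a ceiling. Suspect a similar tie in bumblebees, which could conceal a real advantage for geraniol.

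Secretion can be measured directly, but memory cannot, so weaken the cue instead. Training concentrations can mask unequal learning even when matched across odorants. Add a test of all three at 1:1000, presented first, and verify that other bumblebees can learn and discriminate them there. If geraniol is learnt best, it should hold its response while the others fall. Pilot this level, diluting further if everything matches the blend and trying an intermediate dilution if everything collapses.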